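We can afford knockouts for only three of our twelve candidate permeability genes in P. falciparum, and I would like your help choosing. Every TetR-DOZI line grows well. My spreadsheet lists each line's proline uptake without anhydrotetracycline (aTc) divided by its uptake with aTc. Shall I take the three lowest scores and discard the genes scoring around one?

A score of one arises whenever two cultures transport equally, including when tagging or incomplete rescue by aTc has left both defective. Good growth will not reveal that, so you could discard your strongest candidate.

Before ranking, measure initial uptake per cell in every line and the unmodified parent, at matched stages, with and without aTc. Express both arms relative to the parent under the same treatment. Keep lines that are low in both arms on your shortlist, and confirm their defects in independent clones before committing to knockouts.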